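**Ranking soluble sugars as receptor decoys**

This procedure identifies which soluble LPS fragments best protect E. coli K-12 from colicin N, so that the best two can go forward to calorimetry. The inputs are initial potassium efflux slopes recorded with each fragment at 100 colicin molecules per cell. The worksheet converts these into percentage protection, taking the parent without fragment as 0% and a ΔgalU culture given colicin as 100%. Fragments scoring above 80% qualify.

1. Replace the ΔgalU reference with the transferase deletion ΔwaaF. Losing precursor supply leaves nearly normal efflux, which shrinks the scale and lets weak decoys qualify.
2. Confirm that treated ΔwaaF matches untreated ΔwaaF at your dose and duration in three independent runs, because growth resistance alone cannot validate an efflux control.
3. Calculate protection as 100 × (P − S)/(P − F), using drift-corrected slopes for the parent alone (P), parent with fragment (S) and ΔwaaF (F). Reselect the fragments, since earlier scores were inflated.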